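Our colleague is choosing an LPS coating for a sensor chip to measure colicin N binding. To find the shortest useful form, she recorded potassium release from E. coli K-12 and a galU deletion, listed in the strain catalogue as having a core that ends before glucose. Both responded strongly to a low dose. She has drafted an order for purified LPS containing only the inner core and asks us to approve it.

The deleted gene, galU, supplies UDP-glucose and does not attach the sugar. Such a mutant can be leaky, and a little glucose-bearing LPS could explain its strong response. Her chip might therefore lack the receptor altogether. Hold the order and repeat the recordings with ΔwaaG, which lacks the glucose transferase, and ΔwaaF, each against its untreated trace. Growth tests cannot substitute, since ΔgalU and ΔwaaG both appear partly sensitive. If the transferase deletions stay flat, as expected, choose LPS that retains the glucose and check the galU strain for residual receptor.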